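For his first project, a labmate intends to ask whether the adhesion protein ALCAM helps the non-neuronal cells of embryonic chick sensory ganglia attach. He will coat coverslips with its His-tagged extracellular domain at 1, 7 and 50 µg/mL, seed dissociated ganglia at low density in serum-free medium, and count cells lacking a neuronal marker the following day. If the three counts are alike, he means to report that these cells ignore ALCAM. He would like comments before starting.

Faced with similar counts, most people would add more coverslips. Replication won't solve this, because in such chick cultures non-neuronal attachment barely changes over that coating range. On a nonstick background, it follows ALCAM density. Background adhesion is the likelier explanation, though the lowest coating might already saturate attachment.

Since labs' findings conflict, he should first plate on bare glass, any underlayer alone, laminin as a positive control, and ALCAM diluted far below 1 µg/mL. A clear difference from the blank that follows dose lets him stay with coating. Empty blanks with only laminin working point him to ALCAM's binding and activity. If blanks do at least as well and the curve stays flat, he should confirm binding and proceed as follows.

1. Get coverslips carrying 5 nm gold dots in hexagonal patterns, with 29, 54, 70, 86 and 137 nm spacings. Electron microscopy can check each batch.
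2. Make the remaining glass nonstick with polyethylene glycol (PEG).
3. Put a thiol-nitrilotriacetic acid linker on the dots and load nickel.
4. Leave ALCAM on overnight at 4°C, at 1 µg/mL in phosphate-buffered saline. Give five washes of 15 minutes before seeding.
5. Make sure that PEG alone holds no cells, and run linker-only dots to see whether attachment requires ALCAM.

With these cells, he should expect attachment to fall by about half from 29 to 86 nm and almost disappear at 137 nm.

He might ask, "How much can I count on this, and what if it doesn't work?"

It works for this protein and these cells, although it isn't established that every component is needed. If cells settle on PEG alone, redo the blocking. If even the densest dots stay empty, check protein loading and activity. If the patterns prove impractical, first try another blocked surface. Draw the conclusion from a run whose protein-free controls stay empty throughout.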